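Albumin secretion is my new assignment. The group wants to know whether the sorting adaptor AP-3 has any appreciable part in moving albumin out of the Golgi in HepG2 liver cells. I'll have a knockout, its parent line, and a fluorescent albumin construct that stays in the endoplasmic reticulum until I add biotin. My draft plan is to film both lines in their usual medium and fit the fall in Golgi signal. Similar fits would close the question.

Similar fits would only tell me that the Golgi empties at a similar speed. I know of a case where that misleads: HeLa cells lacking a different adaptor, AP-1, export GPI-anchored cargo almost on schedule, yet take 1.5 to 2 times as long as controls when microtubules are gone. I can't assume this carries over to AP-3, liver cells or a soluble protein. If it does, though, I'd close the question wrongly, so I need to measure export both ways.

That makes four groups, with parent and knockout each in usual medium and in 10 µM nocodazole to depolymerize microtubules. The drug goes in four hours ahead of biotin and stays in. At release, every group gets 100 µg/mL cycloheximide so that newly made albumin won't blur the decline.

I'll record for two hours with GalT as a Golgi marker. Since nocodazole breaks the Golgi into scattered stacks, my outline must include all of them. For each cell I'll take the time from peak signal to half of peak, or the fraction remaining if nothing leaves. I'll time the rise separately, because albumin trickling in late could pass for albumin leaving slowly. I'll also search the drug-free movies for unusual numbers of tubules.

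The first thing to read is the parent line in nocodazole. Modest slowing is acceptable, whereas a standstill makes that half of the experiment uninformative. Next I'll ask whether the knockout lags further behind its parent with the drug than without it. That would show a role in export that works without microtubules, although I couldn't turn it into a share of everyday albumin traffic.

If the lag doesn't grow and the carriers look ordinary, I'll accept the usual-medium fits. If it grows, or tubules are excessive, I'll present both conditions and start on sorting, by releasing a lysosome-bound cargo alongside albumin and comparing shared carriers in intact cells.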